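It is easy to declare a pathway blocked when the drug CX-5461 fails to raise the stress protein p53 in cancer cells deprived of glutamine. Yet the customary dose comes from well-fed cells, and a higher one can restore the response. Why deprived cells need more is unknown.

A yeast Chk1 mutant can similarly be declared unphosphorylated because it lacks the shifted band seen in wild type, until enrichment and a phospho-specific antibody reveal the modification. The mechanisms need not match. Both errors come from trusting a negative under conditions proven only on a stronger responder.

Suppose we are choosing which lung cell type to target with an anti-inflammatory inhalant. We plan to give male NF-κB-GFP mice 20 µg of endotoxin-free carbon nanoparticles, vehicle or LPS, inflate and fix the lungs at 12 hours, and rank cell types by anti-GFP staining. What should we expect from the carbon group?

Here the conditions are proven only on LPS. Expect those lungs to stain strongly and the carbon lungs to resemble vehicle, despite recruiting neutrophils. The stain is probably too insensitive, and the ranking would discard useful targets. Adding carbon would change the exposure being treated, so follow the yeast example and let a better measurement, qPCR of purified cells, identify responders.

1. Collect at least four independent preparations per group at 12 hours, plus macrophages at 3 and 6 hours.
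2. Sort lavage macrophages. Isolate CD45-negative, fibroblast-depleted epithelium, checking purity with pro-surfactant protein C.
3. Measure Cxcl1, Cxcl2, Cxcl5, Tnf and Nfkbia relative to Actb and Hprt.
4. Shortlist each population in which several targets reproducibly exceed vehicle, whatever its GFP staining.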